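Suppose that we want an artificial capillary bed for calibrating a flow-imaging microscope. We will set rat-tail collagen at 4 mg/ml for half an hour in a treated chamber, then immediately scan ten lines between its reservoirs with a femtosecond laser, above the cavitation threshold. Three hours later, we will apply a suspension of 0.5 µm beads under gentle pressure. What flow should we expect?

Any flow calculation assumes that the passage made by a bubble survives the bubble. In a network that has only just assembled, that assumption is unsafe. The walls can come back together, probably because they are too lightly crosslinked to stay where they were pushed.

Our half-hour-old collagen is such a network. The lines may look open while they contain gas, but they close as it disappears. We should expect little or no bead flow, which could easily be mistaken for poor sensitivity in the microscope.

To obtain a working flow standard, age the set gel, hydrated, for about 24 hours before writing. This is a proven interval rather than a known minimum, and allows stable channels about 8 µm wide. Set the dose in gel of the same age, let the bubbles clear, and confirm that beads pass. Then calculate the expected flow from cross-sections measured by confocal reflectance.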